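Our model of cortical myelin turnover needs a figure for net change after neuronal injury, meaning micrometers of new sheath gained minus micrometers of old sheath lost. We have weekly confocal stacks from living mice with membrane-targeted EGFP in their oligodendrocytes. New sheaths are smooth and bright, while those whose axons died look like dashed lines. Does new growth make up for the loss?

The usual calculation sums the dashes and calls the remainder lost, but the spaces can contain thin membrane that confocal imaging misses.

Let G be new growth, A the original length, V the visible surviving length, and H the hidden surviving length. True net change is G + V + H − A. You measure G + V − A, which is too low by H. Healthy new sheaths have no matching error to cancel it, so balanced turnover could look like a deficit.

To recover hidden length, collect the series with two-photon excitation at 920 nm, choosing settings that reveal faint connections in sheaths already lacking axons. Inspect gaps in single slices at high contrast, and include the connections in V. Remove only shortened ends and signal-free gaps over roughly 1.5 µm, a conventional cutoff. Then recalculate the balance.

Evidence for this bias is qualitative, and some membrane may stay hidden. Estimate the bias by imaging dashed and smooth sheaths in both modes during one session. Your present balance is probably a lower bound.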